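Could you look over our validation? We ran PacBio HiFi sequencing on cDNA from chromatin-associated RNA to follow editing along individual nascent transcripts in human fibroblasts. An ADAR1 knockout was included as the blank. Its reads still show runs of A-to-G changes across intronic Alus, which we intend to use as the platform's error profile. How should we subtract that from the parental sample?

Those runs may be real, because ADAR2 can maintain nearly half of clustered editing, chiefly in introns, whichever instrument reads it. Subtracting them would erase true signal. Make an ADAR1/ADAR2 double knockout your blank. Pool reads over each well-covered cluster, calculate E = G/(A+G) at reference adenosines, and keep clusters whose E falls by at least 85% from parental to double knockout. Your present knockout measures only ADAR1 dependence. Findings differ among labs, so check whether its excess of A-to-G over C-to-T and G-to-A clusters disappears once ADAR2 is gone too.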